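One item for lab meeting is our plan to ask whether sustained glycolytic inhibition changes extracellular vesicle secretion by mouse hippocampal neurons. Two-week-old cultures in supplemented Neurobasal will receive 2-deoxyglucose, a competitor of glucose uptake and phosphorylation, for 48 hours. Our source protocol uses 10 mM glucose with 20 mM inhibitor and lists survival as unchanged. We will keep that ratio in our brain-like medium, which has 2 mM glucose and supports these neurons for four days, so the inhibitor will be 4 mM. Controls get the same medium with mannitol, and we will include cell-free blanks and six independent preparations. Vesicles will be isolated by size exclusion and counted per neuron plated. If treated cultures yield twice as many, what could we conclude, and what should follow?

The recorded number is particles recovered after 48 hours divided by neurons plated. It depends on release from living cells, debris from dying cells, reuptake and column recovery, while the denominator stays fixed whatever happens to the neurons. A doubling therefore need not mean more secretion.

Particles from the supplement are covered by the blanks, and osmotic effects by mannitol. Identical handling should give similar recovery, and six preparations address culture variation. None of these controls detects death, for which the only reassurance is survival in the source protocol.

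That reassurance holds only if the same ratio produces the same stress. At the start it roughly should, since two competitors share a nearly saturated enzyme according to their ratio. However, neurons consume glucose continuously, whereas deoxyglucose is mostly trapped after phosphorylation and its net consumption is limited. As an illustration, using 1 mM glucose moves the source ratio from 2 to about 2.2, but moves the new ratio from 2 to about 4. Falling glucose also slows transport. Inhibition could thus deepen during the incubation, depending on cell density and medium volume. Four days of survival without inhibitor does not test this.

Dying neurons shed membrane fragments that elute with vesicles and can carry the same markers. Because basal release is low, the death of a small minority might double the count without visibly thinning the culture. This is a credible risk, though not an established outcome.

A twofold result would support only the statement that this treatment increases the accumulation of vesicle-sized particles. Before the six preparations are committed, one pilot should follow medium glucose and cumulative death, by sensitive dead-cell imaging, through 48 hours. If glucose falls substantially or death exceeds control, the medium volume should be increased or the dose lowered, with death then scored in the harvested wells. A doubling that persists without excess death would justify testing an unrelated glycolytic block, since deoxyglucose is also known to disturb protein glycosylation. Until then, it should not be reported as increased secretion caused by glycolytic inhibition.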